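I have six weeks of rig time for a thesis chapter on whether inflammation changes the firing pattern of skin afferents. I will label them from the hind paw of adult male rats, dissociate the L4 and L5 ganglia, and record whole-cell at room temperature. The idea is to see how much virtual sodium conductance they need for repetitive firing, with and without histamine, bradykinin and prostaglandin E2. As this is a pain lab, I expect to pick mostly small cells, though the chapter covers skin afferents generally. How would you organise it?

Each value comes from pushing a transiently firing neuron, with added conductance, until it fires repetitively. The mediators do part of that pushing, so less conductance is needed in their presence. Medium–large neurons start further from the transition and lose about half to two-thirds of their requirement. Small neurons finish at a similar level, having lost a third or less. They may just have less room to move, or the mediators may act more strongly on the larger types.

Either way, six weeks on small cells could leave you with no clear effect. Spend them on transient spikers above 30 µm, expecting some 40% to be unusable because they never fire repetitively.

At −65 mV, bracket rheobase within 50 pA using 0.5 s steps. Turn up a NaV1.3-like conductance until 2 s at rheobase elicits four or more spikes, and normalise to capacitance. Wash in 10 µM of each mediator, then redo the voltage adjustment, rheobase and conductance search. Keep cells whose requirement vanishes, score them as zero, and make the absolute drop per cell your main figure.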